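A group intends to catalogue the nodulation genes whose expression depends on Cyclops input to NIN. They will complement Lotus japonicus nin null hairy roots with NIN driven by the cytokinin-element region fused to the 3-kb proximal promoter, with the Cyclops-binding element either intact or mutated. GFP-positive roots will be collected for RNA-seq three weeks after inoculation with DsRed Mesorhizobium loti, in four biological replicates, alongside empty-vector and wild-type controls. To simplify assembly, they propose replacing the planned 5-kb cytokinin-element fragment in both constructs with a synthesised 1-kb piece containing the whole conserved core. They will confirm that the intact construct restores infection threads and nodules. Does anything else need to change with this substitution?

Rhizobia reaching a root hair trigger calcium spiking, and Cyclops activates NIN through the proximal promoter. Over the following days, cytokinin signalling induces NIN in deeper cells through the distant element, and divisions begin. In a root carrying the intact construct, both inputs are available, so the conserved core may well be enough to give threads and nodules.

What does the same root experience with the Cyclops element mutated? Infection is likely to falter, and whatever NIN it makes now depends more heavily on the cytokinin region. The discarded four kilobases could contribute enhancer strength or additional binding sites that are dispensable while Cyclops input is present but important without it. Conservation of the core does not exclude this, and rescue by the intact construct cannot test it.

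By three weeks, that difference could be large. If the mutated construct would have supported nodule formation with the long fragment but fails with the short one, sequencing will compare nodulated roots against nearly bare ones. Much of the nodule programme would then be catalogued as Cyclops-dependent, although its loss required the truncation too. Using the same short fragment in both constructs does not cancel such an interaction.

Would the other controls reveal it? Empty-vector roots define complete failure and wild-type roots define normal development, but neither shows what the mutation does with the longer enhancer. Variation among hairy-root insertions is less troubling, since pooling roots within four replicates should average much of it. GFP selection excludes untransformed roots, and DsRed makes infection easy to score.

The substitution therefore needs one addition before sequencing. Build the mutated construct with the 5-kb fragment as well, and compare the two mutated versions for infection threads, primordia and nodules at three weeks, alongside the planned rescue test. If they behave alike and the short intact construct rescues, proceed with the 1-kb pair. If the short mutated version is clearly more impaired, return to the 5-kb fragment in both constructs for the RNA-seq.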